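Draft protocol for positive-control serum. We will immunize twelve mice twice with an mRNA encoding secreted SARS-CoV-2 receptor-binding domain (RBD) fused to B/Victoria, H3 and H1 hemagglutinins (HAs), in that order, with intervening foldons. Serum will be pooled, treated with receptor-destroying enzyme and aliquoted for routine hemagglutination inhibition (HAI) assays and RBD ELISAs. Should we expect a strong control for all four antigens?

Comments. Nonspecific serum inhibitors would be the standard objection, but the enzyme treatment deals with those.

The draft also treats a string of joined proteins as though it were a mixture. Joining ties up ends that would otherwise be free, possibly disturbing folding, so equal copy numbers don't ensure that each part keeps its potency.

The vulnerable part here is B HA, perhaps because it needs an unattached N-terminus. With RBD ahead of it, expect reduced B and H3 titers, with H1 and RBD responses preserved. The pool could therefore look excellent in two assays and bear little dilution in the others. The evidence is limited to one B strain, so the size of your loss can't be forecast. Foldons and long linkers don't prevent it, and B HA needs to lead.

1. Rebuild the insert as signal peptide, B, H3, H1 and RBD, keeping the foldons with glycine-rich linkers on either side.
2. Verify that cells secrete the whole chain.
3. Immunize a comparison group with the three-HA fusion alone.
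4. Titrate individual sera against every strain, and compare the groups before pooling.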